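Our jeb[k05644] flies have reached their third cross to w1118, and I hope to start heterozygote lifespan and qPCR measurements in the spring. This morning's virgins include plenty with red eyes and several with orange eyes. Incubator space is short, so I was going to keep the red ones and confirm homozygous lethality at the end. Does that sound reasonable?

Keep both shades as separate lines. In jeb[k05644], orange marks the intended allele, while red comes from a second insertion. Each is homozygous lethal, so your check would pass either. Let the females breed, then choose by PCR with one primer in the transposon and one in jeb, using both parental strains as controls. Red flies may still carry both insertions, so continue until one pigmented shade remains and retest. Expect true heterozygotes to lose only about a quarter of their jeb mRNA, whereas the wrong line can exceed wild type.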